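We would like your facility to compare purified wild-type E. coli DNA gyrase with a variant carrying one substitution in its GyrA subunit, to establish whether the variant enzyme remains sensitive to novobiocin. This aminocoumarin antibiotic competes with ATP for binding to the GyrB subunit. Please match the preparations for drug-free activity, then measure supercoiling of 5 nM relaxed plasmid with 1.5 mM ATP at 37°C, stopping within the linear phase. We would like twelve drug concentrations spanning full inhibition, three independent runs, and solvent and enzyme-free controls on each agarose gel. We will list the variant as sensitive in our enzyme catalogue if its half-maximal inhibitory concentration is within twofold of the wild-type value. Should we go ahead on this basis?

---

A substitution in GyrA leaves the novobiocin pocket on GyrB intact, but the subunits are mechanically coupled, so altered DNA handling could still shift ATP turnover and drug response. For a competitive inhibitor, the half-maximal concentration scales roughly with one plus the ATP concentration divided by its Michaelis constant. With a constant near 0.3 mM, that factor is about six. A change in it would be a real difference in sensitivity under these conditions, which the assay would properly capture.

Matching activity could mean adding more variant protein, and novobiocin binds tightly enough that I should consider drug depletion. An inhibition constant around 10 to 20 nM puts the expected midpoint near 100 nM. Gyrase is catalytic, so about a nanomolar can serve for 5 nM plasmid. Even five times that amount supplies only 10 nM drug sites, half occupied at the midpoint. Removing 5 nM from 100 nM falls far short of a twofold shift.

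A trace of host wild-type gyrase could also accompany the variant. If the variant retained even a fifth of normal activity, one percent contamination would contribute only about five percent of the supercoiling. It would dominate only if the variant were almost dead, which nothing here suggests and which would be conspicuous during activity matching.

That leaves whether the gels can support a twofold criterion. Stopping in the linear phase prevents completed reactions from hiding partial inhibition, and consuming even a hundred ATP molecules per plasmid would use only 0.5 µM of the 1.5 mM available. Twelve concentrations should locate each midpoint well. With 20 percent variation between runs, three runs give a standard error of about 16 percent on the ratio, comfortably smaller than a doubling. The solvent and enzyme-free lanes define both ends of the scale.

Yes, we should go ahead on this basis. I am confident that the comparison can support the catalogue entry you propose, and I see no reason to alter the protocol.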